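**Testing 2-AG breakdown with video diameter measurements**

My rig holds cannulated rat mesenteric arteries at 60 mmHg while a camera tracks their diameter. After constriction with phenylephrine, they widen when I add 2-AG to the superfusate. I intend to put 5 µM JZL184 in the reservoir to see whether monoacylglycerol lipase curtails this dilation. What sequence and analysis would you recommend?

Begin at 300 nM instead. A camera cannot distinguish widening caused by preserved 2-AG from widening caused by JZL184 itself, and higher concentrations reportedly relax these arteries on wire mounts. At 5 µM you risk false enhancement or a vessel with little room left to dilate. Narrowing it again with phenylephrine would not remove the drug's effect.

1. Produce a stable, submaximal constriction with nitric oxide synthase and cyclooxygenase inhibited.
2. Find your own ceiling before anything else, as the reported one is weakly supported and pressurized vessels may differ. Superfuse 300 nM JZL184 alone for as long as a complete run lasts. If diameter rises more than with vehicle, dilute and retest. Do the same for a second inhibitor, MAFP, starting at 30 nM.
3. Give fresh vessels vehicle or a tolerated inhibitor concentration for 40 minutes. Both compounds bind covalently, so enzyme is progressively inactivated despite the small amounts.
4. With constriction steady, step 2-AG from 1 nM to 10 µM.
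5. Calculate percentage dilation as 100 × (current diameter − constricted diameter)/(baseline diameter − constricted diameter). Compare curve areas unless responses plateau, in which case compare pEC50.
6. Require enhancement by both inhibitors, because MAFP has other hydrolase targets. Neither should boost dilation to anandamide.
7. Confirm that sensory nerve TRPV1 carries the response. Little dilation should remain with 3 µM capsazepine, or after 30 minutes of 10 µM capsaicin and washout. Arachidonic acid, released by 2-AG hydrolysis, can relax these vessels above 1 µM even after capsaicin.
8. If the curves overlap, try longer pretreatment or check the enzyme before raising the dose. Expose arterial homogenate to 1 µM deuterated 2-AG for 20 minutes and measure surviving labeled 2-AG plus 1-AG by mass spectrometry. Most should disappear unless hydrolysis is inhibited.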